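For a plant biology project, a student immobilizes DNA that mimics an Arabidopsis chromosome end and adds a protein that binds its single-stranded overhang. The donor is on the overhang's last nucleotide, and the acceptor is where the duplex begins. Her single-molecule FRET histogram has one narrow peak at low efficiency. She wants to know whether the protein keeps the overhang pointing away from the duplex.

**Does the peak establish that the overhang stays extended?**

No. It shows only that no close approach between the two labeled sites was detected. The tip could visit the duplex somewhere else. Because E = 1/[1 + (r/R0)^6], with dye separation r and Förster radius R0 near 5.4 nm, an extra 2 nm turns 0.9 into 0.4.

**Which experiment should come next?**

She should keep the donor fixed and compare acceptors at the junction and about four and eight base pairs inside, under identical conditions. A four-base-pair step moves the dye roughly 1.5 nm and nearly to the opposite face of the helix, which can expose much larger excursions. Each construct needs its own bare-DNA and bound baselines. Deeper is not necessarily better.

**How should she read the new data?**

She should inspect hundreds of traces at frames of 100 ms or shorter, because histograms bury brief spikes. She then reports the dynamic fraction and compares dynamic traces across positions. Spikes should survive washout of free protein. The evidence for this approach comes from one protein–DNA system, so her overhang may prove quiet at all three sites.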